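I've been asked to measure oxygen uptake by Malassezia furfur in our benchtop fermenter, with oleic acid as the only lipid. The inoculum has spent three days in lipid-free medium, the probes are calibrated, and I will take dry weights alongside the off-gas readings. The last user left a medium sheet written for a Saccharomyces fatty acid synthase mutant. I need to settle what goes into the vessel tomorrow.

That sheet disperses oleate with Brij-58, which suits Saccharomyces but leaves starved M. furfur unable to grow. I have no reason to think a fermenter would rescue it. I'll warm 10 mM oleic acid into 10% Tergitol NP-40, filter, and dilute tenfold. This carrier permits efficient growth while supporting none alone. A little biomass in an old Brij run wouldn't reassure me, since residual lipid could explain it. Strain coverage is thin, so before filling the vessel I'll check both detergents in flasks, with and without palmitic acid.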